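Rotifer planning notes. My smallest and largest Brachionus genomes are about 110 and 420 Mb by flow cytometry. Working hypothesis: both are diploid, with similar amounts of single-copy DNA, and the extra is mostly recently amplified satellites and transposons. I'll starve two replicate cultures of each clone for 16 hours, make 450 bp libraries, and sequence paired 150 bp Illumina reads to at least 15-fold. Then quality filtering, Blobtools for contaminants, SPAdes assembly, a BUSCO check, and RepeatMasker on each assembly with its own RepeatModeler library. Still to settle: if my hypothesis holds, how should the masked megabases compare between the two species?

The larger genome will probably have more masked megabases, but the difference should fall far short of the roughly 310 Mb that my hypothesis implies.

Can the assemblies hold the repeats I want to count? Recently amplified copies are nearly identical, and 450 bp fragments cannot span satellite arrays or most full-length transposons. SPAdes will collapse or omit many of them, mainly shrinking the larger genome, and RepeatMasker only counts what was assembled. BUSCO could still look excellent because it checks genes.

I'll estimate repeat abundance from decontaminated reads with dnaPipeTE or RepeatExplorer instead, then multiply each repeat fraction by the flow cytometry genome size.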